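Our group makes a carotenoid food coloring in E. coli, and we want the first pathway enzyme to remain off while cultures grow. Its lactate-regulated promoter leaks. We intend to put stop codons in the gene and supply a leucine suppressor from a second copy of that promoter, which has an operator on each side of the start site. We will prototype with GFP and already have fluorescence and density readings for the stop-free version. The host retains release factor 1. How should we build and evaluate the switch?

Full-length protein requires both a message and readthrough of every stop. Regulating message and suppressor together therefore reduces leak, provided induction yields functional tRNA.

That condition matters most. The downstream operator becomes the front of the tRNA transcript, where it can abolish activity. Trusting RNase P to remove it risks a switch that never turns on. Since the operator is needed, the RNA must shed it after transcription, which leads to these steps.

1. Preserve both operator positions.
2. Insert a hammerhead ribozyme after the transcribed operator. Upstream RNA does not prevent its self-cleavage.
3. Attach the mature tRNA so that the cut lands immediately ahead of its first nucleotide. Exclude spacers and cloning scars, and make the ribozyme's 5′ arm the reverse complement of the first several tRNA bases.
4. Close the cassette with a processable 3′ trailer and a terminator.
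5. Measure a stop-containing reporter with and without the ribozyme, in induced and uninduced cultures. Include a constitutive suppressor to validate the reporter and a catalytically dead ribozyme to test the need for cutting. These checks matter because support comes from just one promoter and tRNA. The processing failure is unexplained, and a native leader has yet to be tried.
6. Drive the target with the same regulator, since controlling only the tRNA can give weak switching. Replace increasing numbers of leucine codons with stops. With release factor 1 present, expect one to three ambers to lower leak severalfold and cost about half the signal. Ten lower it far more but cost about nine tenths. One opal with a matching suppressor is an intermediate option.
7. Using fluorescence per optical density, calculate:

   leak reduction = uninduced stop-free control / uninduced variant

   retention = induced variant / induced stop-free control.

8. Select the fewest stops that satisfy your leak limit, then confirm the behavior with the enzyme. Once uninduced cells are as dim as reporter-free cells, further improvement can only be measured with a more sensitive assay.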